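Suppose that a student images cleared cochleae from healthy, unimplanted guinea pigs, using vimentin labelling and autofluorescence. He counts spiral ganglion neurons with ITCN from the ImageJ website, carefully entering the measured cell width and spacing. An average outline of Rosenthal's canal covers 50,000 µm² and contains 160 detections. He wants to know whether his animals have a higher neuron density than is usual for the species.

**Question 1. Can he compare his density directly with the usual value?**

He cannot. Density is 10,000 × count / area in µm², which gives him 32 neurons per 10,000 µm². About 20 is usual for this preparation, and a mean over 30 calls for a look at the detection threshold. ITCN exists in two versions, and the one he downloaded reportedly has no such setting and works at 0.0. It returns around 1.6 times the human count, probably by treating dim peaks as cells. Entering the right width and spacing does not prevent this.

**Question 2. How should he obtain a usable number?**

He should look for a threshold field and assume 0.0 if there is none. The best remedy is to repeat the count in the UC Santa Barbara version at 0.1. Starting values for a 10× objective are a 17 µm cell diameter and an 8.5 pixel minimum distance, adjusted for his pixel size. He should outline the canal in about five mid-modiolar sections per region.

If he cannot repeat it, he should multiply by 0.63. His average becomes 0.63 × 160, or about 101 neurons, which is about 20 per 10,000 µm². His data then give no reason to think that the animals are unusual. Counts made at 0.1 must never receive this correction.

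**Question 3. How should he verify and report the estimate?**

The factor has a narrow basis and gives only a rough whole-cochlea mean. A blinded observer should therefore hand count some of the same areas from every turn. The manual total divided by the automated total then replaces 0.63. Comparing turns requires a separate ratio for each, and changing the stain, species, optics or software release requires fresh calibration. His report should give the plug-in's source, the threshold and any factor used.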